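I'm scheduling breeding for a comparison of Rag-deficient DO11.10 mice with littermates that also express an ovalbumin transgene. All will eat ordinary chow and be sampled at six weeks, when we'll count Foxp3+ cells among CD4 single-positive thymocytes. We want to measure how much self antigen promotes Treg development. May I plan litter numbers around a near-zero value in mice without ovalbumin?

The usual concern is Treg selection through endogenous receptor chains, but Rag deficiency prevents their rearrangement.

You are also counting on a control staying unstimulated, which fails if its environment supplies the stimulus. Wheat lacking a zinc storage transporter, for example, is sterile even without added zinc because compost already contains enough.

In your strain, food or microbial antigen probably does something comparable in the intestine. There, ovalbumin-naive mice can outstrip wild type in Treg percentage despite very few splenic Tregs. Those cells are partly diet-dependent and share the Helios, Neuropilin-1 and demethylation profile of thymic Tregs. The finding isn't consistent across labs, so any gut project should check it by tissue and diet.

But you are counting thymocytes. Without a selecting agonist, the thymus of these mice stays essentially at zero, even on chow and even when the gut is rich in Tregs. Use the near-zero baseline, and breed enough litters to estimate the ovalbumin-expressing group's frequency with the precision you want.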